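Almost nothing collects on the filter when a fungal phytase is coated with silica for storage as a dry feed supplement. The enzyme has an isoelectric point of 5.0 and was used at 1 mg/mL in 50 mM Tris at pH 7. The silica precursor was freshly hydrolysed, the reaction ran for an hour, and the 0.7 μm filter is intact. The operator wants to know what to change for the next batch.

**Likely cause.** Tris at pH 7 suits basic proteins. Acidic ones probably attract anionic silica too weakly, and any particles may stay small enough to pass through the filter.

**Remedy.** Exchange the phytase into 50 mM glycine at pH 7.4, leaving out Tris and additives. This can bring capture close to completion. Watch the pH, because glycine hardly buffers there.

**Confirmation.** Support for glycine is narrow and may not extend to phytase, so compare 1 mL reactions in glycine, Tris, and Tris with 20 mM calcium chloride, each with a protein-free blank. Use 1 mg/mL enzyme and prehydrolysed tetraethyl orthosilicate at 1:50. After an hour, spin at 14,500 × g and wash with water. Divide the protein mass in the supernatant and wash by the input mass, and subtract from one. Scale up whichever condition scores highest, and verify activity after release.

**Fixes to avoid.** Magnesium chloride can increase the precipitate while most enzyme stays uncaptured. A basic fusion tag or helper protein is also unreliable. Calcium is the better fallback.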